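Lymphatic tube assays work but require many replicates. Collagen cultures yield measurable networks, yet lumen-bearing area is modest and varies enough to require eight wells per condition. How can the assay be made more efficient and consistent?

The best bet is to strengthen lumen formation, because a weak response magnifies small differences between wells. I'd work in this order:

1. Optimize the stimulus on one plate. With 40 ng/mL FGF-2 and 50 µg/mL fresh ascorbate throughout, cross 0, 10, 25 and 50 ng/mL PMA with 0 or 100 ng/mL VEGF-C. PMA is the likeliest to help, though it confounds studies of PKC or ERK. If you use serum-free FGF-2, insulin, SCF, IL-3 and SDF-1α, also test 100 µM IBMX plus 10 µM each of forskolin, SB239063 and tubacin from the first feed. These oppose regression and help dermal lymphatic cells open lumens, but may mask treatment effects.
2. Measure more of each gel. Take stacks across the whole well and apply one automated analysis. If fields within a well differ widely, this alone may solve it.
3. Standardize casting. Use one cold master mix of 2 million cells/mL in 2.5 mg/mL collagen at pH 7.4, remix between rows, reverse pipette and warm promptly. Fill edge wells with PBS.
4. Keep the inputs constant. Reserve one collagen lot and use one cell bank at a fixed passage and confluence.

For regression experiments, normalize each well to its own pretreatment image. If lumens stay sparse, try fibroblast coculture in fibrin, which takes about a week.

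Required replicates scale with the square of the coefficient of variation, so cutting it from 25% to 17% lets four wells do the work of eight. Confirm that over three castings, then spend the saved wells on independent repeats.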